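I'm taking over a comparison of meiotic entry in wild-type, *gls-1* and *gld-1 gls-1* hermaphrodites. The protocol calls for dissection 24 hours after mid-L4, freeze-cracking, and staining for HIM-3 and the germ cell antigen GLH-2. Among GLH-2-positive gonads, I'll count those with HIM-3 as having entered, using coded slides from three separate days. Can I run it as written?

Most people would worry about antibody penetration in abnormal gonads, but the GLH-2 stain covers that.

What bothers me is that the mutants lack RNA regulators and must still produce my only sign of entry. Wherever a perturbation can reach the reporting step, weak signal needn't mean a weak response. Oxidants make bacterial promoters look less induced than they are, probably by damaging the reporter enzyme or its synthesis, and routine controls don't reveal it. Here the double mutation stands where the oxidant does, and HIM-3 where the enzyme does. I could record a complete block in germ lines that all enter.

That is the known behaviour of *gld-1 gls-1*: entry occurs but HIM-3 is undetectable, although the reason is unknown. So I'll revise the protocol, adding a batch of each genotype stained with phospho-specific anti-SUN-1, anti-REC-8 and DAPI. I'll call a germ line positive when nucleoplasmic REC-8 drops strongly, crescents appear, and nuclei beyond that boundary have envelope phospho-SUN-1, regardless of the HIM-3 result.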